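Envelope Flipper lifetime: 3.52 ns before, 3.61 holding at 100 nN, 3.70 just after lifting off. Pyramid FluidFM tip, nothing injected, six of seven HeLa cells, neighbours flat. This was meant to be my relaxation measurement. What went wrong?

Most likely it's the probe shape. A pyramid at 100 nN can easily penetrate, and withdrawing it appears to stress the envelope and ER again, so your release became a second load. For relaxation, switch to a sharpened cylinder of similar stiffness (1 µm aperture, 50° bevel). It still punctures, but loads the cell more locally, and lifetime usually stays level or falls slightly on withdrawal. Flat neighbours argue against general drift, leaving these possibilities in order.

- The tip may drag membrane as it lifts, though that mechanism is uncertain. If it pulled, your saved retraction curves should dip below baseline, often with steps, and sudden drops on approach suggest puncture. Check these first. If you must use pyramids, clean the probe, coat it with Sigmacote or PLL-g-PEG, try 20 to 50 nN, and withdraw at about 1 µm/s to at least 20 µm clear. The rise can persist despite coating, even at 50 nN.
- The response may still have been building, with the hold frame averaging over the rise. Split those photons into shorter bins, or hold twice as long. If lifetime climbs before release, wait for a plateau.
- The envelope may have moved relative to your focus or mask. Redraw the mask for each frame and compare the rim away from the tip.

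Next time, keep hold time and retraction speed fixed, and image every 15 to 30 seconds for two minutes after release, then every minute to ten, since one immediate frame can miss relaxation entirely. If you can't get cylinders or want to avoid puncture, try a passivated bead or tipless cantilever. Report your present data as 0.09 ns on loading and another 0.09 ns on withdrawal, and don't treat decay from that peak as passive relaxation from the indentation alone.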